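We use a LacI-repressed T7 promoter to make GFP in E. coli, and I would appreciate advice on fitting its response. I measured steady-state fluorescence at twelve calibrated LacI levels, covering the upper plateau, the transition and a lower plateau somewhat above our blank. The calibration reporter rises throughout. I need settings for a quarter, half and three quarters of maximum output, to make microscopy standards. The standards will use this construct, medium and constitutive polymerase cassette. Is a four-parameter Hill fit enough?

The floor of a repressed T7 promoter is background plus a leak proportional to drive, meaning polymerase level divided by the core's activation constant. This causes trouble when someone carries a fitted floor to a different core or polymerase level, where the leak will differ.

Your standards use the construct, medium and constitutive polymerase supply that produced the curve. Drive is therefore fixed, the leak is a constant, and the lower plateau already includes it. The four-parameter fit is enough, and you need no polymerase titration.

Fit G = F + A/[1 + (R/K)^n], where R is relative LacI level, F is the floor, A is the span, K is the midpoint and n is the steepness. Let F vary freely instead of fixing it at the blank, and inspect the residuals on a log scale.

For each target output G, calculate R = K[A/(G − F) − 1]^(1/n). Your targets are 0.25, 0.5 and 0.75 times F + A, and each must exceed F to be reachable. Convert R into inducer concentration with your calibration, then grow the three cultures to steady state and confirm their fluorescence.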